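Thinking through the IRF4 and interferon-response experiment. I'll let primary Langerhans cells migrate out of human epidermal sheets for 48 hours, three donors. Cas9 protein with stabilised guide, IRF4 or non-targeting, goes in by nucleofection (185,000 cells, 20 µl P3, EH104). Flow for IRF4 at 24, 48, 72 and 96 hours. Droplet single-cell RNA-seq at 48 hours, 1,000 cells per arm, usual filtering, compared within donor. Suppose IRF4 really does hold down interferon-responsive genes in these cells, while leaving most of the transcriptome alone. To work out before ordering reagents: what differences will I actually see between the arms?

I'm borrowing a method largely worked out in dividing cells, where growth helps dilute the protein left after editing. Migrated Langerhans cells don't divide and already contain plenty of IRF4, so I depend on degradation. Cas9 protein with a nuclear localisation signal needs no mitosis, though, and should do most of its cutting within a day. IRF4 would need a half-life of days to leave no effect at 48 hours. For a regulated transcription factor, partial depletion seems likelier, and my flow series will show its extent.

The method also assumes that delivery doesn't overwhelm the pathway being measured, and these cells can sense foreign RNA. A guide transcribed in vitro with a 5′ triphosphate could induce interferon strongly in both arms. A synthetic, stabilised guide lacks that trigger, and I'm delivering no plasmid. The remaining nucleofection stress is shared with the non-targeting arm and is unlikely to saturate the response.

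Finally, I'll have a mixture of edited and unedited cells. As a rough example, a threefold induction in half the cells still doubles the average, which should be visible across a gene set with several hundred retained cells per arm.

I therefore expect a modest, coordinated rise in interferon-responsive genes in each donor's IRF4-guide arm, with most other genes unchanged and the cell populations largely overlapping. IRF4 protein should be lower at 48 hours and fall further afterwards, although its transcript may change little. I'd order the synthetic modified guides and proceed.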